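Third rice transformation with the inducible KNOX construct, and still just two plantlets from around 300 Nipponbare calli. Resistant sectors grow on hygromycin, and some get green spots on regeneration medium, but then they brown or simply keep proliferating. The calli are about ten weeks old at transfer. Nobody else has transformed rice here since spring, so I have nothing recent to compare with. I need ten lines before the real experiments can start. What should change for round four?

Use much younger callus, because ten weeks in culture is my main suspect.

1. Infect scutellar callus from fresh seed within three weeks, select for two to three weeks on 50 mg/L hygromycin, and transfer only compact, nodular pieces.

2. Include an empty vector and untransformed callus, the latter without hygromycin. If only KNOX fails, suspect leaky expression, which can keep callus undifferentiated. If both vectors fail, suspect selection or Agrobacterium stress. If everything fails, check medium, seed and lighting.

3. Make fresh regeneration medium, such as MS with 2 mg/L kinetin, 0.2 mg/L NAA, 3% sucrose and 3% sorbitol. Dry calli overnight on sterile filter paper first, and reduce hygromycin to 30 mg/L.

If KNOX alone fails, switch to a tighter induction system. Otherwise, a transformation service is your fallback.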